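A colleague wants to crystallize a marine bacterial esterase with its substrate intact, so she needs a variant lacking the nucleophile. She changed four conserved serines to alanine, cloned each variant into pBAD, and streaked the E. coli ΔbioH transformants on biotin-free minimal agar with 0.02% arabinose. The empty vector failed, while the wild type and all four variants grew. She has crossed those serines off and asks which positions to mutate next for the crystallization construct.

She should retest the same four variants without arabinose before ordering primers, because she may already have her construct. E. coli needs only a few hundred biotin molecules per cell, and her plates raise expression roughly 50-fold above the basal level on glycerol. At that abundance, even an esterase lacking its nucleophile may supply enough product for growth.

I recommend these steps.

1. Make M9 agar with 0.2% glycerol, 0.05% vitamin-free Casamino acids, and the plasmid's antibiotic.
2. Pour one set with 0.1 U/mL avidin to bind stray biotin, a second with the same avidin plus 0.02% arabinose, and a third with biotin and no avidin to confirm viability.
3. Streak the variants, wild type, and empty vector on all three.
4. Decide from the uninduced biotin-free plate, provided the wild type grows well and the vector does not. If the wild type needs arabinose, titrate upward from zero and use the least that works.
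5. If every variant grows uninduced, lower expression with glucose or a lower-copy vector, and recheck the wild type before excluding any serine.

A variant that grows only when induced is severely impaired, which is consistent with loss of the nucleophile. One that fails on both biotin-free plates is also a candidate. One that matches the uninduced wild type probably retains its catalytic residues.

Instability can produce the same defects, so she should purify each candidate, check its folding, and assay it beside the wild type from about 3 to 100 nM enzyme. A single high concentration could hide the difference again.

Residual activity also matters for her crystals, where concentrated protein sits with substrate for days. Evidence for such activity in nucleophile mutants is thin, and its source is unknown. She should check directly that the substrate survives incubation with her chosen variant before setting up trays.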